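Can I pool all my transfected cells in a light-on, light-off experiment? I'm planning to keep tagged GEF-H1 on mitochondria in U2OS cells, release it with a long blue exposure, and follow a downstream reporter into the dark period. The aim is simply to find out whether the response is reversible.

Each dark-period trace comes from two processes: the anchor taking GEF-H1 back, and the pathway responding to its removal. The first often fails, so pooling can make a reversible response look persistent. Plain TOM20-LOV2 seems to clump and rebind cargo badly, though that is anecdotal. Start with NTOM20-CCL-moxBFP-CCL-LOV2, and still expect recapture in only about half your cells after long illumination. Look in every cell for cytosolic cargo falling toward baseline as mitochondrial labeling reappears. Pool only the cells that show this, and report the number excluded.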